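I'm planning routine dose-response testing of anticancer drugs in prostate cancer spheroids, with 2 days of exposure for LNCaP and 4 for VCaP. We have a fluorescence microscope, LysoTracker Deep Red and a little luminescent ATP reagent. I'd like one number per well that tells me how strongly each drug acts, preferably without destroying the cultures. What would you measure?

The customary choice is to score increased LysoTracker staining as toxicity, but that points the wrong way here. In these lines, at your exposures, total Deep Red fluorescence drops as dose rises and usually tracks ATP.

Spend your ATP reagent on one dose-response plate per line. After treatment, apply 20 nM dye for about 8 hours, record total intensity, mean intensity and area separately, and then assay ATP in those very wells. If fluorescence per unit ATP changes with dose, pick another viability assay. Otherwise, make total fluorescence relative to vehicle your number.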